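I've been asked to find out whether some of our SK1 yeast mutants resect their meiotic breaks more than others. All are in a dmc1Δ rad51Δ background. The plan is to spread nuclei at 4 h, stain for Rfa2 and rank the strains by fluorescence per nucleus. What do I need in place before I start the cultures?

Some Rfa2 staining in SK1 spreads arises without resection. Large clumps are frequent even in rad50S cells, which cannot resect their breaks. In my background, clumps sit in DAPI-poor regions alongside the usual foci and tracks, and their frequency can differ between strains, since lowering Red1 raises it. Their share of the fluorescence is unsettled, so brightness won't give me a trustworthy ranking.

For the slides, I need a Zip1 co-stain and a matched rad50S culture. I'll code the slides, examine at least 100 stage-matched, Zip1-positive nuclei per strain and record the fraction with clumps, keeping foci and tracks in their own column.

Above all, I need DNA from 0 h and 4 h for a Southern blot of the CCT6 hotspot. Long resection makes restriction sites uncuttable, giving bands above the parental band. I'll divide their signal by the lane total and subtract the 0 h fraction. I also need a separate measure of break levels, because extra breaks and longer tracts both yield more resected DNA.

I'll rank the mutants from the blot.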